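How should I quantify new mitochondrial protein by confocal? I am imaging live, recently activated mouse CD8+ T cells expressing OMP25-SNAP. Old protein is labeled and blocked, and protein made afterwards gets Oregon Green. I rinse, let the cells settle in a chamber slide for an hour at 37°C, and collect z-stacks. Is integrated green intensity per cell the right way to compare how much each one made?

Yes, but change when you image. During warm settling, autophagy strips green signal from some cells faster than others, making fast turnover resemble low synthesis.

Wash cold, gently spin the cells onto chilled glass and image immediately without stage heating. Subtract tag-negative background, and check freshly blocked cells for leftover dye.

Keep sister chambers at 37°C with 20 nM bafilomycin A or vehicle, imaging fresh fields at 30, 60 and 120 minutes. Late dimming that bafilomycin lessens points to clearance. Cold handling is a reasoned precaution, so check that your first and last time-zero fields agree.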